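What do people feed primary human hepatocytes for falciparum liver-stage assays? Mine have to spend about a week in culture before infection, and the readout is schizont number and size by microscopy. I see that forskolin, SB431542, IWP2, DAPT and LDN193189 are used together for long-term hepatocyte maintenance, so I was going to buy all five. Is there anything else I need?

You need B27, and probably just one of those five. Together they keep hepatocytes differentiated, but expect schizonts to be no better than in plain B27 medium, and probably scarcer and smaller. Three of the compounds do help separately, which is why you cannot judge a mixture from its ingredient list.

Make serum-free Williams' E with B27 your baseline, then pick by readout. DAPT (5 µM) helps number and size. SB431542 (10 µM) chiefly helps number and the maturation marker MSP1. IWP2 (0.5 µM) improves size, DNA content and MSP1, but does not dependably improve number.

Add your choice the day after plating, replace it daily, and put it back after the three-hour inoculation. Count parasites and host nuclei on days five and seven, and size about 100 schizonts per well over three or more independent experiments.

The evidence is modest, and pairs and triples are untested. If you try any combination, run it beside the baseline and its best single component with matched donor cells and sporozoites. Drop it unless it wins against both.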